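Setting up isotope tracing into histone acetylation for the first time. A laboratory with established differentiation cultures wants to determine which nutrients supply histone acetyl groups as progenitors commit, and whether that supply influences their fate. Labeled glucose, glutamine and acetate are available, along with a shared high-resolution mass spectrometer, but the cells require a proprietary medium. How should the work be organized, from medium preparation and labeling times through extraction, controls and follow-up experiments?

Start by asking the supplier for medium without glucose, glutamine and acetate, then make three chemically identical versions, each with one nutrient uniformly 13C-labeled. Failing that, spike tracer into the complete medium, measure its enrichment and correct for dilution. Either way, confirm normal differentiation, and check for GlutaMAX, pyruvate and existing acetate, which dilute labeling.

- Keep the usual glucose and glutamine levels and use about 0.1 to 0.5 mM acetate, since more inflates its contribution.
- Pilot 0.5, 2, 6 and 24 hours, then apply a fixed pulse before, during and after commitment, in three independent differentiations. Early points reflect turnover, while the plateau reflects source.
- Harvest 1 to 2 million cells on ice with butyrate, acid-extract nuclei, propionylate, digest with trypsin and propionylate again. Avoid acetic anhydride, which adds acetyl groups.
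- Follow the 2.007 Da shift per acetyl on H3 and H4 peptides, agreeing on the method with the facility beforehand.
- Include unlabeled cells for natural abundance correction, check unacetylated peptides for backbone labeling, and measure acetyl-CoA enrichment in parallel wells.

Tracing establishes supply, so test fate separately. Deplete ACLY or ACSS2 around commitment, rescue with resistant cDNA, and measure lineage markers, cell numbers and H3K27ac at lineage genes. An acetylation change that precedes the fate change, with both rescued, is the persuasive result. Treat acetate after ACLY depletion as a separate test, in control cells too. The two enzymes may feed distinct acetyl-CoA pools in some cell types, so acetate could label histones without restoring fate, and that wouldn't rule out an acetyl-CoA mechanism.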